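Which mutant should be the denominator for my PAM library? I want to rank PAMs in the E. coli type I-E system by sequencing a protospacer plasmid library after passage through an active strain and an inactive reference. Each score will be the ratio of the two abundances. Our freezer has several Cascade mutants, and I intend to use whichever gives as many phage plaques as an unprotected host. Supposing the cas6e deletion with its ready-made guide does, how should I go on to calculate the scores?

Settle the reference first, because every score depends on it. With induced cas genes and a supplied guide, a cas6e deletion can allow full plaquing yet reduce target-plasmid transformation about tenfold. Such a reference would itself remove targeted library members, making their depletion in the active strain look too small. For your other mutants, full plaquing leaves activity unresolved.

Test each candidate beside its parent with an empty vector, a protospacer plasmid with a functional PAM, and a version with a single protospacer mutation that abolishes targeting. All must be compatible with the guide plasmid. Induce the cas genes before preparing competent cells, electroporate 10 ng of each plasmid separately, and select for it. Compare colonies per microgram within each strain over at least three repeats. The parent should drop roughly 100-fold on the target. A candidate that drops only on the target still interferes, so reject it.

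Choose a candidate with no drop beside a working parent, then score each PAM as its read fraction in the active strain divided by its read fraction in that reference.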